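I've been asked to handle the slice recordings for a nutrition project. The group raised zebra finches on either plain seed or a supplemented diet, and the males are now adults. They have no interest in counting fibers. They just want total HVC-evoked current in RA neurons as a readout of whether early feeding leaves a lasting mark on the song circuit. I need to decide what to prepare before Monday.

First I must build a ramp of about 26°, so I can glue each hemisphere on it dorsal side down. Flat parasagittal cuts are tempting because both nuclei are similarly lateral, but the axons can stray from that plane, and every severed input shrinks my readout. The angle is thinly supported, so I'll compare flat and ramped halves from spare birds. Bigger maximal currents with similar single-fiber responses will decide it. If nothing improves, I'll check the direction and nearby angles. Then both diet groups get identical mounting.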